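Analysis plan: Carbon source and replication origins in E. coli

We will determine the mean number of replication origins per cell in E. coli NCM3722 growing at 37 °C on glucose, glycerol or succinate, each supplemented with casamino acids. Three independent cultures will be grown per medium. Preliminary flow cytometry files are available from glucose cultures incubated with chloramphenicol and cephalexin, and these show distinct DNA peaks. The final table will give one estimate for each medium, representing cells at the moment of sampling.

Reported origin counts will come from rifampicin plus cephalexin, because drug choice can bias every replicate alike. Chloramphenicol stops translation almost at once but leaves initiation running longer, possibly because transcription near the origin continues. The resulting excess can be around a quarter. Since the additional rounds finish, distinct peaks do not exclude it and longer incubation does not remove it.

1. We will add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) simultaneously to exponentially growing cells.

2. Laboratories have had mixed results on the drug difference, so we will check it locally. At the same moment, a second portion of each culture will receive chloramphenicol (200 µg/ml) and cephalexin (36 µg/ml).

3. We will incubate for about four hours. For each medium and drug, we will fix, stain and measure successive samples until the histogram no longer changes.

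4. We will require discrete peaks. In doubtful cases, we will check by qPCR that the origin-to-terminus ratio approaches one. These checks establish only that replication finished.

5. We will calculate each sample's mean as Σ n·f(n), where f(n) is the fraction of cells with n chromosomes. The table will give the average and spread of the rifampicin values.

6. We will divide each chloramphenicol mean by its paired rifampicin mean and look for cells displaced into higher peaks. The ratio minus one estimates the excess for that medium alone.

7. We will label the preliminary data "chromosomes per cell after chloramphenicol runout." Provided division was blocked and runout finished, they will be presented as upper bounds that may be roughly a quarter too high. They will not be pooled with rifampicin counts.

8. We will not derive counts from rifampicin samples showing unresolved peaks or continued initiation, as can occur with hyperactive or strongly overproduced DnaA. Instead, we will report origin-to-terminus ratios from untreated cells, which describe replication but do not give origins per cell.

The report will note that rifampicin, although the better reference, has not been shown to stop initiation instantly.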